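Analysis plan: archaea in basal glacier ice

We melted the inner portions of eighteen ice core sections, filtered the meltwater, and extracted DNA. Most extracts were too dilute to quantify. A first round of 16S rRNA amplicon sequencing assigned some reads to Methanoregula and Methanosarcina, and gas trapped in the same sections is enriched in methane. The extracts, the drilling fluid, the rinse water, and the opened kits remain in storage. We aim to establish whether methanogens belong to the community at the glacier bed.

Amplicon reads come from any amplifiable DNA in the tube, and when ice supplies almost none, DNA from reagents and handling can make up much of the library. That background can include methanogens. Published contaminant lists miss them because they derive mainly from bacterial surveys, so neither passing a list nor matching the trapped gas will count as proof of residence.

1. We will sequence drilling fluid, rinse water, extraction blanks, and no-template controls, even without visible product. Blanks made now from the opened kits only partly represent the first round, so we will also extract spare ice alongside fresh blanks. Any missing field blanks will be reported.

2. Every control will receive every primer set used on the ice. Our conclusion depends most on this, because a blank tested only for bacteria cannot clear archaea.

3. Before filtering, we will compare counts and prevalence of each exact methanogen variant between ice and controls. Matches to laboratory blanks will suggest laboratory entry, and matches confined to field fluids will suggest entry during sampling. We will report unfiltered shares, since removing a fraction f of reads inflates the remainder by 1/(1 − f).

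4. Before deleting a shared variant, we will check whether neighboring or co-sequenced samples could have leaked it into a blank. We will also inspect reads in listed genera with less than about 97% identity to references, as these may be misclassified residents.

5. We will run SourceTracker with controls as sources, allowing that its unknown fraction may hide unsampled contaminants, and seek key variants in the independent extractions.

6. Recurring variants absent from suitable controls will be called probable residents, and those comparably represented in controls will be called possible contaminants. Where controls are lacking, origin will be reported as unresolved. We will use no abundance cutoff, because no safe one is established.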